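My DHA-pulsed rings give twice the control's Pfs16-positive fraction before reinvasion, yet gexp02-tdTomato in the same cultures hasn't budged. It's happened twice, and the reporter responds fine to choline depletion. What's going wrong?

Most likely the extra Pfs16-positive cells aren't new converts, and the reporter is right. In the cycle when rings receive DHA, Pfs16 positivity can rise without extra gametocytes developing. The cause is uncertain, but the drug may switch on some gametocyte genes without further sexual development. True same-cycle conversion should also switch on gexp02.

DHA also kills or stalls asexual rings, so existing gametocytes can gain share, though that should raise the reporter fraction too. Recalculate your existing data as Pfs16-positive cells per total red cells. If that number is flat, you have enrichment. Removing older gametocytes on a magnetic column before pulsing the rings should reduce it.

To check for antibody binding to damaged parasites, look at the Pfs16-positive, tdTomato-negative cells alongside a DHA-treated secondary-only control. Pyknotic forms point to an artefact, which a fixable mitochondrial viability stain helps exclude. Neither clean controls nor a single nucleus proves conversion.

To settle it, add N-acetylglucosamine or heparin after washout on day 0. Count only unmistakable D-shaped or elongated gametocytes on day 4 Giemsa smears, and divide gametocytaemia by each arm's day 1 parasitaemia. Smear again later to allow for DHA delay. If only Pfs16 rises, report increased marker positivity without demonstrated conversion.

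For next-cycle conversion, where Pfs16 remains reasonable, follow both markers in unblocked cultures for 24 to 48 hours after reinvasion. Keep choline depletion as the positive control there and add a trophozoite pulse, since that is the stage at which DHA most clearly induces conversion. Rings may simply not respond.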